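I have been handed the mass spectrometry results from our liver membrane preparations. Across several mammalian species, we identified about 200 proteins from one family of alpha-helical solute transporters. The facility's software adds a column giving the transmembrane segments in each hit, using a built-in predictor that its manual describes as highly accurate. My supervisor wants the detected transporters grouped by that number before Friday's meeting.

The spectrometer never measured that column, so I am really relying on one predictor. What does its advertised accuracy cover? Presumably it describes a diverse collection with close relatives removed. My hits are all relatives. If the software overlooks a helix that they share, I could get a large, convincing group that does not exist. Switching to a profile-based tool would guarantee nothing, and neither does our familiarity with the fold.

My first job is to pick transporters with well-established topologies from every big subfamily. I will put their full sequences, less any signal or transit peptides, through the facility's software and three unrelated algorithms, then see how often each gets the whole count right.

For Friday, I will group by curated counts, noting that some are predictions too. Where those are missing, I will combine the predictors and let experimental topology from close homologs dominate the vote. I will examine split votes by hand.

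The built-in tool may prove fine. Reports of family-wide failures concern G protein-coupled receptors and disagree with one another, which is why I need my own check.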